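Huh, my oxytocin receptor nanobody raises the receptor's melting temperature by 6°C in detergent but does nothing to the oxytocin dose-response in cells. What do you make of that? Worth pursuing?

Yes, a 6°C shift is worth pursuing. My bet is that it binds the intracellular face, which it can't reach in intact cells. Otherwise, it may bind outside without affecting signalling, need a particular ligand in the pocket, or recognise only the purified construct.

Stain intact and permeabilised cells by flow cytometry at 100 nM to 1 µM, with untransfected controls. Do this with and without your purification ligand (10 µM throughout), even if you washed it out, since some extracellular binders need it on cells. If staining depends on it, titrate that ligand against fixed oxytocin with and without nanobody. If only permeabilised cells stain, express it as an intrabody and repeat the dose-response. If intact cells stain without ligand, retest with oxytocin at its EC80 and an arrestin readout, since receptor reserve can hide modest effects. If neither stains, try other ligands and check for binding to a tag or fusion partner.

Repeating the melt with agonist and antagonist will also suggest which state it prefers. Even a silent binder could be valuable for purification, imaging or cryo-EM.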